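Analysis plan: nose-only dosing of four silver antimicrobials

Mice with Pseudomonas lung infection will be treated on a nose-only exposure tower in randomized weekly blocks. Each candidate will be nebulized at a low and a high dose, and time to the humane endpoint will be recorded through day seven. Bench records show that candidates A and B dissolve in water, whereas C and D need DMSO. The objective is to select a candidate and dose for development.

**Rationale.** We will not put all four candidates in DMSO. Subtracting a sham removes the solvent's own effect but leaves any interaction with drug and dose. With nebulized water-soluble silver compounds, 10% DMSO appears able to remove most or all of the high-dose benefit and reverse the dose response. A uniform vehicle could therefore make us reject our best treatment. The evidence is limited and the mechanism unproven, so we will measure the interaction and apply no correction factor.

**Procedure.**

1. A and B will be dissolved in sterile water at both doses.
2. C and D will be dissolved in DMSO, then diluted with water to the lowest shared percentage that keeps their high doses in solution.
3. Every block will include an infected sham for each vehicle, with about 1 mM phosphate buffer if ions are needed for nebulization.
4. A and B will also be given in the DMSO vehicle at both doses, as concurrent bridging arms. If animals are scarce, high-dose bridges take priority, because low doses can conceal the loss.
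5. Benefit will be day-seven survival minus survival of the matching sham. For each bridged compound and dose, we will report benefit in DMSO minus benefit in water, with a 95% confidence interval.
6. We will compare the shams, then test a dose-by-vehicle term in a survival model stratified by block. Neither similar shams nor a nonsignificant term in small groups will count as excluding an interaction.

**Decisions.** If bridged benefits differ by vehicle, candidates will be ranked only within a vehicle, and other contrasts reported as comparisons of formulations. If survival declines with dose in DMSO, we will check airway-cell cytotoxicity and consider a DMSO-free preparation, such as nanoparticles, before dropping the candidate. Later work may use one vehicle if the intervals exclude a meaningful interaction.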